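A wheat breeder would naturally assume that leaves are ready for a freezing assay once the plants have cold-hardened. Yet their fluorescence after thawing predicts winter survival better if they have first endured weeks of frost, possibly because frost alters their photosynthetic membranes.

Purified insulin-producing rat cells also change while awaiting a test. A steroid that triggers division in fresh serum-free cultures fails when started six days in, for reasons unknown. In neither case does a fixed protocol cancel the material's past.

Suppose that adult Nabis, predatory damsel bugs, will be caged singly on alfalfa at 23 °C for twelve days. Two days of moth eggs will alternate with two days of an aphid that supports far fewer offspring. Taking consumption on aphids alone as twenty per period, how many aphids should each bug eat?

Here too, subjects reach a standard test in a state set beforehand. Egg feeding occupies the place of frost or culture age, and the aphid cage is the assay. If good nutrition lingers, the obvious answer of sixty will overstate predation.

The analogies cannot supply a number, but another bug, Orius, offers a starting value. It takes about a third as much poor prey between rich meals, apparently bridging the gaps on reserves. Provisionally, then, expect 3 × 20 × 0.3, or eighteen aphids, 15% of continuous feeding. To learn whether Nabis behaves likewise, run both diets for several cycles with equal aphid surpluses, count survivors at every change, and correct for births and deaths using predator-free cages.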